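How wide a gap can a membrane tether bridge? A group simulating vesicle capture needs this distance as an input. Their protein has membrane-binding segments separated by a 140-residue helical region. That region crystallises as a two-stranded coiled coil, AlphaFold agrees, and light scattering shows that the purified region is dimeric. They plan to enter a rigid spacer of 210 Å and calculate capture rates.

Taking the spacer from the crystal assumes straight chains, yet paired hairpins have identical mass and half the length, and AlphaFold can share the crystal's error. Measure the shape by size-exclusion-coupled small-angle X-ray scattering.

At scattering vector q, a rod's length contributes 1/q to intensity I, and its cross-sectional radius Rc contributes exp(−q²Rc²/2). Therefore ln[qI] against q² has slope −Rc²/2, for qRc below about 1.3. The distance distribution's endpoint gives length.

Keep the spacer if these approach 8–9 Å and 210 Å. Values near 10–14 Å and 105 Å suggest folding back, so remodel before simulating.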